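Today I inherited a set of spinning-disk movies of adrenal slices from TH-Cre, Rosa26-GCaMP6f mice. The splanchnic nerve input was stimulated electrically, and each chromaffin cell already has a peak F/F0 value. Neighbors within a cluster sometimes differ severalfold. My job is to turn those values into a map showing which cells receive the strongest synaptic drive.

My map could end up showing indicator levels. TH-Cre labeling can be patchy despite Rosa26, and barely fluorescent cells can give much smaller ratios, plausibly because autofluorescence dominates their F0.

I'll plot amplitude against background-subtracted resting fluorescence at matched settings and depth, then compare rise times and half-widths. Wherever faint cells keep normal timing, I'll suspect low expression before weak innervation and map them separately. Brightness is only a proxy, so I want GFP staining too. Sox10-Cre may give evener labeling next time, provided I distinguish chromaffin cells from the glia it also labels.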